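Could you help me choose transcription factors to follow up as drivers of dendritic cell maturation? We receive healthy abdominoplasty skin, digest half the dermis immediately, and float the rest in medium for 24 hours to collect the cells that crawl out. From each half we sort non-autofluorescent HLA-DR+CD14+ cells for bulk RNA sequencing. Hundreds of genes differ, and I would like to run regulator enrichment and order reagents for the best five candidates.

Your sort stops at CD14, which captures different cells in the two halves. Digested dermis yields both CD1c+ dendritic cells and CD1c− macrophages, but essentially only the CD1c+ cells crawl out. Macrophage regulators could therefore top your list as factors that maturation switches off. If macrophages supply half the digest's RNA, unchanged dendritic-specific genes will also appear to double.

Repeat the sort before ordering anything. Gate live CD45+HLA-DR+CD3−CD19− singlets, remove autofluorescent and XCR1+ cells, and **collect CD14+CD1c+ cells from both halves**. Give each preparation its own fluorescence-minus-one controls, and keep dim CD1c positives, since culture lowers the marker slightly. Pilot the yield, which will be small.

Sequence the digest's CD14+CD1c− cells too. If your falling genes still match that macrophage reference, suspect contamination. Otherwise, confirm maturation with CD80 and CD86 and run enrichment on the matched comparison.

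Labs disagree about how clean this split is, so check that CD1c− cells remain in your spent dermis and stay CD1c− when cultured alone for a day.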